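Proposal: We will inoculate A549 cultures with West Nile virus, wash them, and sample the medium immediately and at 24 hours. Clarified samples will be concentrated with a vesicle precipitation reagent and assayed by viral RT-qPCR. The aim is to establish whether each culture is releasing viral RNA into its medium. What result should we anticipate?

Review: Leftover inoculum is the obvious concern, but the immediate sample provides that baseline.

Pooling particles in one pellet can misassign their contents, just as cells lying on an epithelial sheet get scored as members of it. Virions will certainly accompany these vesicles. That misleads only when RNA is attributed to a particular carrier, however, and here release in either one answers the question.

For profiling vesicle host RNA, one would heat the medium at 56°C with RNase A, destroying virion RNA while vesicles survive. Here that would erase the signal being sought. Precipitate the untreated medium as proposed, under normal containment, and expect productively infected cultures to rise well above baseline.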